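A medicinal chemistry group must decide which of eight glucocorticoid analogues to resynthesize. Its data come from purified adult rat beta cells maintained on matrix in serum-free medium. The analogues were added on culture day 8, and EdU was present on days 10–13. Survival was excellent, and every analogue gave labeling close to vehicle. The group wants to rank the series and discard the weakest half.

The first dose came on day 8. Such cultures can stop proliferating in response to glucocorticoids by day 6 despite excellent survival, so active and inactive analogues may look alike. Mark all eight as inconclusive and postpone the ranking. Retest on fresh cells from day 1, or day 3 at the latest, alongside vehicle and methylprednisolone. Renew medium and compounds every three days and label on days 10–13 as before, since early, sustained treatment keeps recruiting cells for about two weeks. Choose analogues from that run, confirming expansion with live cell counts.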